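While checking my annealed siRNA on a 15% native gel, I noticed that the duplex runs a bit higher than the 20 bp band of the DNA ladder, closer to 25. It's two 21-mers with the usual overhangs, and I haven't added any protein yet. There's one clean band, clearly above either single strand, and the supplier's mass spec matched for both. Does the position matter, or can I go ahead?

You can go ahead. A 21-mer siRNA duplex running near 25 bp on a DNA ladder is normal. Double-stranded RNA adopts the A-form helix and generally migrates more slowly than DNA of the same length in native polyacrylamide, and the overhangs add a little to its apparent size. The ladder is therefore only a rough landmark.

What matters is that you have one clean band above both single strands, which shows that they annealed with neither in obvious excess. Together with the matching masses, that is all the checking you need.

For the protein experiments, I would do the following:

1. Divide the duplex into small aliquots and store them at -20 °C, or -80 °C for the long term. A stock of around 20 µM is convenient. Thaw it on ice, with no need to reanneal.

2. Make dilutions in buffer containing about 100 mM potassium or sodium salt, which keeps the strands paired. At low nanomolar concentrations, use low-binding tubes and dilute on the day to limit losses to the plastic.

3. Calculate concentrations as duplex. For example, mixing equal volumes of two 100 µM strands gives 50 µM duplex before any buffer is added.

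4. Include a lane of duplex alone in binding buffer on every gel, and judge shifts against that.

5. If you are doing gel shifts, drop to about 6% acrylamide, because many protein complexes barely enter a 15% gel. Run it cold in 0.5× TBE, and stop with the bromophenol blue about halfway to two thirds down, since the free duplex will travel much faster than it did here.

If your protein recognises a 5′ phosphate, check that you ordered one, as synthetic strands come with a 5′ hydroxyl by default.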